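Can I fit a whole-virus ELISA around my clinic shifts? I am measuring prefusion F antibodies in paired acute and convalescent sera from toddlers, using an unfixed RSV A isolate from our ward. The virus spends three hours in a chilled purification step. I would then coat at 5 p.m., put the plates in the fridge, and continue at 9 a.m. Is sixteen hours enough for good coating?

It is probably plenty for adsorption, but you would be giving the virus nineteen cold hours. Lots of RSV isolates are less stable in the fridge than at 20 °C. Prefusion F can dwindle while total F looks perfect, which would probably make you underestimate the children's responses.

Try coating in PBS at a regulated 20 °C for one to two hours on a day when you can finish the assay. Don't chill the blocked plates.

Treat that as a starting point, since the evidence is slim and comes from suspended virus. To test your schedule, compare 4 °C with 20 °C at 0, 12, 16 and 24 hours, and check a sample before purification too. Run triplicates with AM22 for prefusion signal P and palivizumab for total signal T. Subtract blanks, calculate P/(P + T), and express it relative to baseline. Don't extrapolate from twelve hours, because losses can appear later.

If overnight is unavoidable meanwhile, seal the plates and use 20 °C for as little time as possible. If neither temperature holds near baseline, you need same-day coating.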